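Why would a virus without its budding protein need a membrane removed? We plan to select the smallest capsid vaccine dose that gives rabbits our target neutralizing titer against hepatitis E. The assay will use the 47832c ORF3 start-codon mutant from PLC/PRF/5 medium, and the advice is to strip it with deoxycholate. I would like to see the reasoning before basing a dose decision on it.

PLC/PRF/5 cells release membrane-wrapped virus even without ORF3. The membrane's source is unsettled, with the trans-Golgi network one possibility, but detergent removes it regardless.

Let f be the fraction of infectious units that are wrapped, and s the fraction of exposed capsids surviving a given serum dilution. Wrapped particles escape anti-capsid antibodies, so the focus count relative to control is approximately f + (1 − f)s. With f near one, this ratio stays near one however good the serum is, and every vaccine dose appears to fail. Driving f toward zero makes the ratio report s.

Deoxycholate does this while leaving capsids infectious. Clarify at 3,220 × g for 7 minutes and save an untreated aliquot. Start with 1% sodium deoxycholate for 2 hours at 37°C, then ultrafilter on 50,000 molecular weight cutoff polyethersulfone at 3,320 × g for 10 minutes. Fix the inoculum by infectious titer, as the mutant is less infectious per genome than wild type. Titrate sera fourfold against it, and select the lowest vaccine dose that reaches your target.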